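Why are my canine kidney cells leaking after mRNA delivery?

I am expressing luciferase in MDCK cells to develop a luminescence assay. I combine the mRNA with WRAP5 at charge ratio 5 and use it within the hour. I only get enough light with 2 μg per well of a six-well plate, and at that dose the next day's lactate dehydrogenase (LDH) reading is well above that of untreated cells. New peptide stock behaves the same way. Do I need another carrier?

Before switching, try particles that have spent a month assembled at 4 °C. Replacing the stock and mixing promptly leaves one variable untouched, which is particle age. Fresh WRAP5:mRNA can damage membranes at a dose that stored particles deliver gently, with good expression. The likely culprit is excess free peptide, which might gradually bind to the particles or the tube. That mechanism is untested.

Support for this is limited to HeLa cells and a reporter of about 1,000 nucleotides, so you need to verify it with your cells and transcript. A lower dose would be simpler, but you have ruled that out.

Start with the amounts. Peptide in nanomoles equals 3 × micrograms of mRNA × charge ratio ÷ charges per peptide. With five positive charges on WRAP5, each of your wells takes 6 nmol. Dilute peptide and mRNA separately to matching volumes in 5% glucose, and add the mRNA to the peptide. Let the mixture stand for 30 minutes, give it five minutes of sonication and refrigerate it. Allow the full month, as the minimum useful wait is unknown. Set aside unmixed peptide and frozen mRNA from the same lots.

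On the test day, make a fresh batch from those reserves. Check both by dynamic light scattering, aiming for 50–90 nm and polydispersity no higher than about 0.4. Another five minutes of sonication can rescue an uneven preparation.

Put both batches on the same plate, along with untreated wells and wells for complete lysis. Transfect for four hours without serum, which would otherwise nearly eliminate expression, then bring serum to 10%. At 24 hours, read LDH and compare luciferase in one run, or on one membrane if you blot. Percent toxicity is 100 × (treated − untreated) ÷ (fully lysed − untreated).

Keep the aged formulation if toxicity falls, preferably well below 20%, and you still get enough light. Losing the light along with the leakage suggests that material was lost in storage.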